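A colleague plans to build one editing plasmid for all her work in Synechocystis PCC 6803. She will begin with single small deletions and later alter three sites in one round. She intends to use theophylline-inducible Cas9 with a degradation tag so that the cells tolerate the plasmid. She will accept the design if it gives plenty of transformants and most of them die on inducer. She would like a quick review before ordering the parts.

The plan protects the cells before induction but does not ensure enough editing afterwards. In this organism, tagged Cas9 handles easy edits, yet rarely edits any site when three are targeted together. The likely reason is that there is too little Cas9 to edit every chromosome copy. Her first deletions could therefore succeed with a plasmid that fails her later.

She should leave the tag off and drive Cas9 with Ptrc, its full leader and theophylline riboswitch B. The cassette belongs on an RSF1010 plasmid with the repair template and weakly expressed guide RNA. This design is more versatile, although complete triple edits are few even after a second induction.

Her acceptance test also needs changing. A design can transform well and edit poorly, and cells can survive induction because they are already edited. She should select transformants without inducer, plate fresh colonies directly on 0.25 mM theophylline, and screen green, unbleached colonies by PCR after 10–14 days. I would approve the untagged version, with loss of the wild-type allele at each target as its test.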